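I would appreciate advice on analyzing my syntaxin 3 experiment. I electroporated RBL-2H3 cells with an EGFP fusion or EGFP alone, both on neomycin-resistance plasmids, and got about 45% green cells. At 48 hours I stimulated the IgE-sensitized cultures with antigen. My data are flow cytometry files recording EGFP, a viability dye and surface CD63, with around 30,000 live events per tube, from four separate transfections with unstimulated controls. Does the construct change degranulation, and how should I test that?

Most people would gate on live green cells and compare CD63 between constructs, and that is the right approach here.

Partial transfection causes trouble when the measurement pools a whole well, as β-hexosaminidase release does. Untransfected cells then dilute the effect, and enriching with 0.6 mg/ml G418 from 24 to 48 hours can help. Your files record EGFP and CD63 for each cell, so the gate already excludes nonexpressers. Selection would cost cells and add an unnecessary drug exposure.

Start by gating live singlets, then draw the EGFP boundary clear of the negative population. Set the CD63 threshold from unstimulated controls. For each construct, subtract the unstimulated percentage of CD63-positive cells from the stimulated percentage, and report the baseline too. Compare the fusion with EGFP alone over a similar range of green intensity.

Pair the values by transfection, treating your four transfections as the replicates, and report the mean difference with its confidence interval. The nongreen cells in each tube provide a useful check that stimulation was comparable.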